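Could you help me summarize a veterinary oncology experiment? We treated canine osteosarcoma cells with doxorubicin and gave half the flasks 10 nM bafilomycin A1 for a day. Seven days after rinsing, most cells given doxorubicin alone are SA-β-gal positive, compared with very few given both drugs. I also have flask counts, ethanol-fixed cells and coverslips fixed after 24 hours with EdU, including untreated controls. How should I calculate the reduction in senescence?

Subtracting the blue percentages could report a reduction that never happened. SA-β-gal depends on a lysosomal enzyme, and bafilomycin can suppress its staining for a week after rinsing, even in cells that still look senescent. Any combined score that requires blue staining inherits that error.

Stain your coverslips for EdU and p21, using an antibody validated in dogs. Count a cell as senescent-like if it lacks EdU and exceeds the untreated 95th percentile for both area and p21.

Then stain the ethanol-fixed cells with propidium iodide and RNase. Acquire at least 10,000 events, excluding doublets but retaining giant cells. Locate 2C with the untreated sample and calculate the fraction above 4C. Multiply both fractions by your flask counts, since delayed diploid regrowth can inflate percentages. Compare those numbers between arms, favoring imaging if polyploidy is scarce.

This interference is known mainly from one human cancer line, so check that imaging and blue staining roughly agree in your doxorubicin-only flasks. If only the blue signal falls after bafilomycin, report probable assay interference.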